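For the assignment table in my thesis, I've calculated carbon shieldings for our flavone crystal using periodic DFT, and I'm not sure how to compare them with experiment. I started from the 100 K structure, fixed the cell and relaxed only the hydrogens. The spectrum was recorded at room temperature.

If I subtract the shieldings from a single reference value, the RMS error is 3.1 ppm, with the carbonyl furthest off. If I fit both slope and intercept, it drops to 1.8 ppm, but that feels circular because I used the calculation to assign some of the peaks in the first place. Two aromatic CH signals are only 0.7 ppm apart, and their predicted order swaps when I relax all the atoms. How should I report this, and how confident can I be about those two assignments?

Report the regression as your main comparison, and mark the two CH assignments as interchangeable. Their 0.7 ppm separation is well below your 1.8 ppm RMS error, and although errors partly cancel between similar sites, the swap on relaxation shows that the calculation cannot order them.

Fitting slope and intercept is standard practice. Functionals such as PBE tend to exaggerate the shift range, so a single reference often leaves the carbonyl furthest off. To avoid circularity, fit only peaks assigned independently, for example by dipolar dephasing or clear correspondence with assigned solution shifts, then predict the rest from that line. Refit without the carbonyl too, since a point at the end of the range has considerable leverage.

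In the table, give the atom label, experimental shift, calculated shielding, predicted shift, residual and basis of each assignment. State the slope, intercept and both RMS errors, along with the functional, pseudopotentials, cutoff and k-point sampling. Keep the hydrogen-relaxed structure as your main model if the diffraction data are good, and put the fully relaxed results alongside as a sensitivity check. Mention that you are comparing a static 100 K geometry with a room-temperature spectrum, since expansion and motion can move shifts by as much as this pair's separation. A suitable footnote is: "Assignments may be interchanged; the calculated order depends on the geometry optimization."

If the distinction matters to your argument, try a short-contact proton–carbon HETCOR, using about 50 to 100 microseconds. Check your calculated proton shifts first, because the attached protons need to differ by roughly 0.5 to 1 ppm. Otherwise, longer contacts may identify one carbon through a distinctive nearby proton. If no conclusion depends on the order, leaving the pair unresolved is entirely acceptable in a thesis.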